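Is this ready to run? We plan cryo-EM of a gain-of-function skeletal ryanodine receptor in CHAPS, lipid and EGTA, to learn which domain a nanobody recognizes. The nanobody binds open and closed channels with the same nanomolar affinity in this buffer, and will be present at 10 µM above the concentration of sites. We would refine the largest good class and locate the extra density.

The usual fear is low occupancy, but your nanobody is far above its dissociation constant. More interesting is the detergent, since anything supplied so liberally may alter the protein it is meant to carry. Ammonium acetate does so in mass spectrometry, giving clean spectra while slowing iron-sulfur cluster assembly, perhaps by competing for iron.

Likewise, CHAPS probably explains why a sensitized receptor can be mostly open on grids when resting bilayers and matched wild type both suggest closure. That may well happen to yours. It misleads, though, only if the conclusion depends on which state predominates. Your nanobody binds both, and either map will identify the domain. You need no stimulated recordings or wild-type dataset for that, so go ahead and refine the largest good class.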